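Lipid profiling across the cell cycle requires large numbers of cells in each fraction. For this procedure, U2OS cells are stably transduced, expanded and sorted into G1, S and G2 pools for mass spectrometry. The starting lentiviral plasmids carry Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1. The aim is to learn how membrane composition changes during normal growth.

1. Excise H1-Maroon1 before packaging, because using the plasmid unchanged risks poorly proliferating U2OS cells. Confirm the sites, cut with EcoRI, religate the purified backbone and sequence it.
2. Define fractions with the other three reporters, which distinguish all three stages.
3. Keep Geminin-low cells with the highest Cdt1 and SLBP out of the G1 tube. They are frequently quiescent or senescent and would contribute lipids from arrested cells.
4. Compare growth with untransduced cells before scaling up, since evidence on the fusion's harm is sparse.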